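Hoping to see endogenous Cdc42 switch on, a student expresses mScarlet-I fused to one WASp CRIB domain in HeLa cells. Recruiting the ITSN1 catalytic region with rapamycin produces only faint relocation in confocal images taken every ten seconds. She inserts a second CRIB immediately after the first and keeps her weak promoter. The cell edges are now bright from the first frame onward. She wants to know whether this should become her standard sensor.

Begin with a fixed amount of sensor shared between cytosol and membrane. Activation creates membrane binding sites, and the measurable response is the sensor that moves onto them. A useful design must therefore wait in the cytosol and bind well after activation.

Adding a domain increases avidity, but directly repeated WASp CRIB domains go to the membrane without stimulation, even with a weak promoter. Her bright edges thus cannot be taken as Cdc42 activity, and they probably leave less room for a response. Repetition may amplify weak phosphoinositide binding, although that explanation is untested and the prelocalization rests on qualitative evidence from one construct.

It follows that she must choose the arrangement by examining both baseline and response.

1. Build a single-domain fusion, a sandwich with the fluorescent protein between two domains, and one domain fused to dimericTomato. The last two supply two binding sites while partly preventing prelocalization.

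2. Compare unstimulated cells with free fluorescent protein, and drop designs with strong rims.

3. Recruit ITSN1 and image for about five minutes. Endogenous binding sites are limited, so keep expression low or unbound sensor will mask the movement.

4. Express the cytosolic loss as 100 × (1 − after/before), using background-corrected intensities. Expect roughly 15% for one domain, 20% for the sandwich and 30% for the dimer.

5. Since departing sensor should reach the membrane, verify that the membrane-to-cytosol ratio increases. Exclude shape changes with a membrane marker.

6. Since movement alone does not establish specificity, recruit Rac and Rho activators instead. Then test constitutively active GTPases anchored in the nucleus, or on mitochondria if the sensor stays outside the nucleus.

Her likely choice is dimericTomato–WASp CRIB. It can bind overexpressed active Rac1, so an N-WASP CRIB sandwich is preferable when excluding Rac is crucial. Neither can be assumed to separate Cdc42 from its closest relatives. Any new domain, linker, tag or cell type needs rechecking.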